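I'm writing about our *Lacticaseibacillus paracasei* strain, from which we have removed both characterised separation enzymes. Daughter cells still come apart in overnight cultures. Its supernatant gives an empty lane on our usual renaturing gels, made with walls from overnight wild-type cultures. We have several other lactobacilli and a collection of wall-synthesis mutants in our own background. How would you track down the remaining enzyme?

Start with those wall-synthesis mutants. Your enzyme may cut too sparingly to clear wild-type walls yet show up on a looser network. Leave the other lactobacilli aside, as it may digest them less well.

1. Pick a mutant with a raised monomer-to-oligomer ratio in its muropeptides. Look first at those missing class A penicillin-binding proteins, the route used in *Enterococcus faecalis*.
2. Harvest at an OD600 around 0.3, even though your enzyme acts later, because younger walls can be easier to digest. Wash and autoclave the cells.
3. Treat half with trichloroacetic acid and rewash. Embed treated and untreated cells in different gels at 0.2% weight/volume, since shedding wall polymers might expose your activity or erase it.
4. Load extracts and 20 µL of overnight supernatant from the parent and double mutant, and allow three days for renaturation.
5. Repeat with wild-type substrate cells handled the same way. The evidence covers just one muramidase, so success isn't assured.
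6. For a new band, identify candidates by mass spectrometry from an ordinary gel. Delete and complement each, because the most abundant protein need not be responsible.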